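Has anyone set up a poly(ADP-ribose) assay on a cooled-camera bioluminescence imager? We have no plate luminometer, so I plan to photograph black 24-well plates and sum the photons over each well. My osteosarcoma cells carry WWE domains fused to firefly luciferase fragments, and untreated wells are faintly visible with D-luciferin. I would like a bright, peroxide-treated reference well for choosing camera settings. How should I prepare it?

Most people would borrow several hundred micromolar peroxide from a western blot protocol, but that can make your reference well one of the dimmest. At half an hour, these sensors gain brightness from around 12.5 µM up to 50 µM and lose it beyond there. The loss occurs in the cells, so a camera suffers just as a luminometer does. Oxidation may be disturbing the luciferase readout, though that is not established.

Image a ladder of 0, 3, 6, 12.5, 25, 50, 100 and 200 µM in replicate wells. After 30 minutes of treatment, swap in medium with 150 µg/mL D-luciferin and start the exposure four minutes later. Do the same with cells carrying the R163A WWE mutation on the N-terminal fragment, which prevents it from binding poly(ADP-ribose).

Within each line, divide average treated photon counts by average vehicle counts. Choose a dose where the sensor is still climbing and the mutant is unchanged. If both fade, you are seeing interference and should go lower. Don't skip the ladder, because your cell density and medium could shift the peak.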